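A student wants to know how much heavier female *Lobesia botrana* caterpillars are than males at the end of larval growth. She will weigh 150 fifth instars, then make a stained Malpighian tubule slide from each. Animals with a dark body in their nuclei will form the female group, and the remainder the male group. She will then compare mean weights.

These are fifth instars, whose tubule nuclei are highly polyploid.

**Why does that matter?** This species' W body, clear in third instars, is now tiny and sometimes undetectable, conceivably through W transcription disrupting aggregation. A negative slide does not prove maleness.

**How could the weights mislead?** Females counted as males would distort the estimated difference.

**What should she do?** She should blindly score about 30 nuclei each from about 20 gonad-sexed larvae per sex, trusting slides only if the sexes separate cleanly. Otherwise, she should try grouping the weights by each larva's gonads.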